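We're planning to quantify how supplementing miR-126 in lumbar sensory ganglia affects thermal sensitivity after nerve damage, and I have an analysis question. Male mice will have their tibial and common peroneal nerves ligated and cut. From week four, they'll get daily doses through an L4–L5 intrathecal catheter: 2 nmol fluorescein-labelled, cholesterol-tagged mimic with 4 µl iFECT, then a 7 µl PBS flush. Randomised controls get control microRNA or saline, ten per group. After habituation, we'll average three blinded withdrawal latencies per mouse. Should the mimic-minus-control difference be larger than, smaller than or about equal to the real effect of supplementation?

I'll go through what enters the animal and what touches the paw, looking for anything that acts unequally between groups or compresses the response.

My first question is whether active mimic reaches the ganglia. If most of it didn't, the difference would shrink towards zero. But lumbar cerebrospinal fluid reaches the ganglia along the root sleeves, cholesterol and iFECT both promote uptake, and 2 nmol daily is a generous dose for a mouse. The 7 µl flush should clear a fine catheter. Fluorescein is generally tolerated when placed away from the guide strand's 5′ end. I see no particular reason to expect failure, although fluorescence alone can reflect material trapped in endosomes, so reduced expression of a miR-126 target in the ganglia would make a null result more convincing.

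Next I consider what else those reagents do. Cationic lipid, duplex RNA and an indwelling catheter can all irritate tissue and shift latencies. With the same lipid and chemistry in the control microRNA group, that shift should largely subtract out. It would take a substantial sequence-specific reaction to distort the comparison, and nothing here points to one. Saline then shows how much the formulation itself contributes.

Finally, cutting the tibial and common peroneal nerves denervates much of the sole. Heating that skin would push both groups towards the cutoff and could hide an effect altogether. This is avoided by the usual practice for this model of testing the lateral, sural territory, though it takes careful aim on a mouse paw.

I'd expect the difference to be about equal to the real effect of supplementation at this dose, with no evident built-in bias in either direction. I'd use mimic minus matched control microRNA as the primary contrast and stimulate the lateral paw. The real effect may itself be small or zero, since heat sensitivity often changes only modestly in this model.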